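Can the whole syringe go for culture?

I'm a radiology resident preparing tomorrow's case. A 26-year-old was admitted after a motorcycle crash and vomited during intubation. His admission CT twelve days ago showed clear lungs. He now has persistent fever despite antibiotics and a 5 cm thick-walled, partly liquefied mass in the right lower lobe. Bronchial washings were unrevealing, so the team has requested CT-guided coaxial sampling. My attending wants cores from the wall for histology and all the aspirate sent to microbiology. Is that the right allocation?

**Accepted answer:** Yes, send microbiology the whole aspirate.

The time to hold some back is when a lesion could be cancer. Cores sometimes miss tumor that suction picks up, so a portion fixed in formalin as a cell block can rescue the diagnosis. But your patient's lungs were clear twelve days ago. A lung cancer does not grow from nothing to 5 cm in that interval, whereas an abscess after aspiration readily does. You need the organism, and anything you fix cannot be cultured.

1. Call microbiology beforehand to confirm containers and minimum volumes, and tell them which antibiotics he has received.
2. Place the introducer and take the two or three planned wall cores, if safe. Put them in 10% formalin and request organism stains, which may show microbes that no longer grow after treatment.
3. Take out the gun and compare the tip position with your planning images. Fresh bleeding can make the lesion seem bigger than it is.
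4. Fit a 10 mL syringe onto the introducer and aspirate before you withdraw. If coring was unsuccessful, you can still do this as long as he remains stable.
5. Keep all the fluid sterile and unfixed. Request a Gram stain and aerobic and anaerobic cultures, and get the anaerobic portion into its bottle or transport container promptly. That portion matters particularly with his history.
6. Add fungal and mycobacterial cultures, inoculating the bottle directly if your laboratory accepts that. Reserve some for tuberculosis PCR if his background makes it plausible.
7. Watch afterward for pneumothorax, hemoptysis and spread of infection to the pleura, following your usual protocol.

Negative cultures would not exclude infection, especially on antibiotics. The team should continue treating him according to the clinical picture and confirm on routine follow-up imaging that the cavity is resolving.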